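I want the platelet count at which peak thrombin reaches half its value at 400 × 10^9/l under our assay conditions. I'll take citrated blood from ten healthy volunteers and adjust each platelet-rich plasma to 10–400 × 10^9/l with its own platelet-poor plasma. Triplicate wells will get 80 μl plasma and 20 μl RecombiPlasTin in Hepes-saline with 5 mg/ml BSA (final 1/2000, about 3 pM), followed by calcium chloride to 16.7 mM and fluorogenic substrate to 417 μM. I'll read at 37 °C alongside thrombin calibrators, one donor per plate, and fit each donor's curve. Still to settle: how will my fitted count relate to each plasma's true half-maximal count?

Let's walk through what enters each well. A 1/2000 dilution sounds precarious, but 3 pM tissue factor is an ordinary trigger for thrombin generation. Erratic initiation and contact activation matter mainly around or below 1 pM, and the BSA limits losses to plastic. Keeping each donor on one plate also lets common scaling errors cancel in the ratio.

RecombiPlasTin brings phospholipid too, which could stand in for platelet membrane. After this dilution it is roughly submicromolar, and together with plasma microparticles it may support some thrombin without platelets. However, we want the count under these assay conditions, so that background belongs to the quantity being measured.

Autologous plasma keeps clotting factors and citrate constant across the series, though it adds a few residual platelets. Properly spun, it contributes a few × 10^9/l or less, which affects the lowest point but is small against a likely half-value count of roughly several tens.

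We should therefore expect the fitted count to approximate each plasma's true value in this assay, without a substantial systematic shift. Fit against measured counts, allow a nonzero intercept, and read off where the peak equals half its value at 400 × 10^9/l, which need not be the fitted curve's midpoint parameter.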